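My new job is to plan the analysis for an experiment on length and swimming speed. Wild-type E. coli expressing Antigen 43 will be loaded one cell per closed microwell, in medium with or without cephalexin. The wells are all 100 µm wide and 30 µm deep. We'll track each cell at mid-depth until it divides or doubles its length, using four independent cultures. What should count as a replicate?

Drag from the floor and ceiling is the familiar worry, but both groups are tracked midway between them in identical wells.

I also recognise a drug being used to adjust a single trait, when it may change how cells treat their neighbours too. Cephalexin elongation can markedly strengthen aggregation through Antigen 43, which is why dense comparisons in a clumping strain call for a validated Δflu background, however well individuals swim.

Aggregation needs a partner, though. Each of my cells is alone in its well, and its record ends if it divides, so no track can belong to a clump. Our conclusion concerns solitary swimmers as well.

The ordinary analysis of the wild type will do. I'll calculate speed against length for each cell, summarise by culture and treatment, and treat the four cultures as paired replicates.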